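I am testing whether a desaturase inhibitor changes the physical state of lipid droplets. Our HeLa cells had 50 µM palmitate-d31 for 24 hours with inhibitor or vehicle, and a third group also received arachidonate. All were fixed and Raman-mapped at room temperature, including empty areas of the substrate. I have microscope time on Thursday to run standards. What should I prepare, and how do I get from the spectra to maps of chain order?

Prepare mixtures of deuterated dipalmitoylphosphatidylcholine (DPPC-d62) and unlabeled dioleoylphosphatidylcholine (DOPC). This choice matters more than any fitting detail. Palmitic acid-d31 in oleic acid seems closer to what you fed the cells, but it fails to reproduce the narrow, low-wavenumber C–D band of ordered, palmitate-loaded droplets. The acids probably mix incompletely, and their liquid blends are too disordered. The phospholipids span nearly everything you should see, despite the droplets being mainly neutral lipid.

1. Make chloroform solutions with x = DOPC/DPPC-d62 running from 0 to 8 in increments of 0.5, and dry a spot of each on calcium fluoride.
2. On Thursday, collect about ten spectra across each spot at room temperature and make sure they agree.
3. Trim them to 2000–2300 cm⁻¹, subtract the slope, and normalize. Lay your vehicle and arachidonate droplet spectra over them to confirm that both are reproduced.
4. At every wavenumber, regress intensity on x using piecewise cubic Hermite polynomials with knots at 0, 2, 4, 6 and 8. Call the result y(x).
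5. Mask weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ. Here b is your empty-area spectrum, ν is wavenumber, and α and β cannot be negative.
6. Map x. Expect palmitate-loaded droplets close to 0, most other cytoplasm at 2–4, and droplets rich in unsaturated fat up to about 5–8.
7. Examine the residuals at x = 0. A droplet peaking at lower wavenumber than pure DPPC-d62 is probably more ordered than its fit implies, so list it as out of range.

Your vehicle droplets may already be near zero, so an unchanged x would not rule out further ordering by the inhibitor. Give little weight to differences at high x, and do not read x as composition or viscosity. These references have been judged mainly by overlay, so take your tolerances from your own replicates.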